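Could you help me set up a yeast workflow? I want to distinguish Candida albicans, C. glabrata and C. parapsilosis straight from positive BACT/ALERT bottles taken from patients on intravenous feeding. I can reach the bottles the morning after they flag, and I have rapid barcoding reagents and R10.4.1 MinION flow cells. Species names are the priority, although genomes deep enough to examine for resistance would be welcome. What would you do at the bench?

Most people would first reach for MolYsis or QIAamp DNA Microbiome to get rid of the patient's DNA. I wouldn't, because there is at least one lab where both deliver weak, contaminated extracts and no usable nanopore data. A typical positive bottle is also mainly microbial, leaving only about 60% more data to be won by perfect depletion.

Put 1–1.5 mL of untouched broth through the QIAamp BiOstic Bacteremia kit within 28 hours of the flag. Should A260/230 come in under 2.2, or A260/280 under 1.8, clean up with 1.8× AMPure XP. Run your rapid libraries normally, drop the human reads with default NoHuman, and classify the rest. This route does identify fungi. Note the human share in your first few yeast bottles, as it may differ from the typical figure.

Deep genomes are harder. At twelve samples per flow cell, fungi usually remain below 25-fold coverage after 20 hours, and nobody has established that depletion fixes this. Name your species from direct extracts, and use smaller pools and longer runs for those you want in depth.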